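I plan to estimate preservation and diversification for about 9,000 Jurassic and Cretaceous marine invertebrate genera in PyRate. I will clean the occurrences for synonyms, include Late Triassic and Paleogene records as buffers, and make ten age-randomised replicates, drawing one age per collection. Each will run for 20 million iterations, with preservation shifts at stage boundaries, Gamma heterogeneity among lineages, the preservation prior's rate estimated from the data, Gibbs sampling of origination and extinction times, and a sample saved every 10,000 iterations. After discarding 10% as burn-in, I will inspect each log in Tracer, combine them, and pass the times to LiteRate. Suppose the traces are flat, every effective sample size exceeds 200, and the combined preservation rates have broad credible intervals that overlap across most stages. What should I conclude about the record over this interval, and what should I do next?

Overlapping intervals would not yet tell me that preservation was uniform. With 9,000 genera, most stages should hold enough occurrences to fix their rates quite tightly, so the breadth itself needs explaining. An overbearing prior is unlikely with this much data and its rate estimated. The buffers should handle edge effects, which would hardly blur most stages anyway, and 1,800 retained samples per run are enough to describe an interval.

If stages really differ, the combined summary will show it only if the ten runs agree on roughly where the rates lie. I haven't checked that. Flat traces and good effective sample sizes describe each chain in its own neighbourhood. Each replicate has different ages, with whole collections moving together, and each chain must settle some 18,000 origination and extinction times that trade off against preservation. Longer inferred ranges imply lower rates, which in turn permit longer ranges, and Gamma heterogeneity can also shift the overall level. Ten runs could therefore show the same sharp peaks and troughs at different heights, and pooling would smear them into broad, overlapping bands. I suspect this, though the combined log cannot establish it. It also matters whether any disagreement reflects real dating uncertainty or stuck chains, because LiteRate would inherit faulty times without warning.

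For now I will conclude nothing about the evenness of the record and hold off on LiteRate. From the existing logs, I will overlay each replicate's stage rates, both raw and divided by the across-stage mean within each sample. If the replicates separate, I will rerun the two most discordant on unchanged ages with new seeds. Failure to reproduce their own results would mean the chains have not converged and their times are unusable. Otherwise, I can report the stage contrasts shared across replicates and run LiteRate on each replicate's times.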